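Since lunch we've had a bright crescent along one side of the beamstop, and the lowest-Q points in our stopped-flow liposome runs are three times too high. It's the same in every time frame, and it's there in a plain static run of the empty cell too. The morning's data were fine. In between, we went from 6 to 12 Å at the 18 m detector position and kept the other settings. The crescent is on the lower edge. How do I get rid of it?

Lower the beamstop, because the beam has almost certainly sagged under gravity and is spilling past its bottom edge. The drop goes as wavelength squared, so it is four times larger at 12 Å. At 18 m, expect the beam to sit about 1 to 2 cm lower than this morning, depending on collimation.

With the attenuator in, take a short direct beam image and centre the stop on it. Then check with the empty cell, removing attenuation in stages, and adjust by a few millimetres until the crescent disappears. Do this before running more samples, since direct beam can damage the detector.

If light leaks out both above and below, the wavelength spread has stretched the spot vertically, so use a larger stop or a smaller source aperture. If the stop is well centred and the crescent remains, check whether the beam is grazing an aperture or the cell's edge. You can also return to 6 Å if you can spare the lowest Q.

Afterwards, remeasure the beam centre, transmissions and empty cell at 12 Å, and save a beamstop position for each wavelength. This afternoon's runs are probably recoverable: use the 12 Å centre, mask the lower sector generously in both sample and background, and keep the points where the remaining sectors agree. Subtraction alone is unreliable for a spill that bright.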